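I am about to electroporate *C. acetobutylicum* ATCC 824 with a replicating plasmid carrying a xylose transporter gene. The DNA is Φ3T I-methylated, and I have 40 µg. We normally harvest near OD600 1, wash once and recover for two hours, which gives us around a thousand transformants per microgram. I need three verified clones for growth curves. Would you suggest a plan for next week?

Transformant yield in this organism can depend strongly on culture age, with dense cultures giving far fewer than young ones. That becomes a problem for libraries and non-replicating vectors, where it is worth harvesting five times the volume at OD600 0.2–0.25 and washing twice. You need three clones of a plasmid that replicates. At your present efficiency, 10 µg should give about ten thousand transformants, so use your normal procedure.

1. Start overnight serial dilutions in 2×YTG at 37°C under anaerobic conditions. In the morning, use an actively growing one to inoculate about 60 mL.
2. Let the culture reach OD600 0.8–1.0, then collect it at 5,000 × g for 10 minutes at 4°C.
3. Wash once in your ice-cold anaerobic sucrose-phosphate buffer and resuspend in your customary volume. Keep the cells cold and use them promptly.
4. Mix your usual aliquot with 10 µg of the methylated plasmid in a chilled 4 mm cuvette, and leave it on ice for two minutes. Prepare a second aliquot without DNA to check the selection.
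5. Deliver one pulse at 2.0 kV, 25 µF and infinite resistance.
6. Rinse the cells out with 1 mL of warm 2×YTG, add them to another 9 mL and give them their two hours at 37°C.
7. Pellet at room temperature and resuspend in 0.5 mL. Spread undiluted and tenfold-diluted samples on selective clostridial growth medium, and incubate anaerobically.
8. Restreak about six colonies, confirm the plasmid and keep three.

Confirm that the batch behaved normally by dividing colonies by the product of micrograms added and fraction plated. If the plates are unexpectedly empty, check the methylation first. Should you later need a library, compare early and late harvests yourself at matched cell concentration and recovery time, since the benefit has limited support and has been inconsistent between laboratories.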